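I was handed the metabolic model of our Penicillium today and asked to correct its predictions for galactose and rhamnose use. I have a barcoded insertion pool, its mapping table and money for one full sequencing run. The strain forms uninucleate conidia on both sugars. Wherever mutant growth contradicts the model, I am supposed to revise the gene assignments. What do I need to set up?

I should run the pool from spores to spores on agar, with glucose plates alongside. Flasks would be easier, but replicate scores from mycelium might correlate at only 0.1, and I would be rewriting reactions to fit accidents. With new conidia I can hope for something like 0.6. Perhaps a few lucky germlings take over a flask, though that is unproven.

So I will split fresh conidia into a reference and inocula for minimal agar with 1% of each sugar. Once new spores mature, I will mix each replicate's crop and sequence it. My gene score is the mean of log2(final fraction / reference fraction) across barcodes.

Won't poor sporulators look like metabolic mutants? They should fall on glucose too. I will only consider defects below −1.5, with score over standard error below −3, against both the start and glucose. Unscored genes stay untouched.

I cannot assume that guidance from one species transfers to ours. I will reserve some money for a pilot and check that replicates agree, since recovering known enzymes would not rule out noise.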